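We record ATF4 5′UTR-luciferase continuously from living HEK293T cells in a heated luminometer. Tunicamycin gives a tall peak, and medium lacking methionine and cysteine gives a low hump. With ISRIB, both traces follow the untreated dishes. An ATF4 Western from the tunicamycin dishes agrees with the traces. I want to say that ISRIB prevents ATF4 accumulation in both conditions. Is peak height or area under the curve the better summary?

Lyse starved sister dishes and blot them for ATF4 before choosing either summary. When methionine and cysteine are missing, ISRIB can erase reporter induction while endogenous ATF4 falls only partway. Your tunicamycin Western vouches for the reporter under ER stress alone.

Choose a time on the hump and harvest fed and starved dishes, each with and without ISRIB, immediately after reading their light output. Keep a tunicamycin pair as your reference for a full block. For light and for loading-corrected bands separately, compute (S − I)/(S − U), where S is starved, I is starved with ISRIB, and U is fed. Report both values, and let the blot decide what you say about accumulation.

Also compare the hump with the scatter between dishes before normalizing. If the two are similar, the ratio is unreliable and a flat trace says little. Integrating the curve cannot recover ATF4's own transcription or turnover, which luciferase does not report.

The mismatch is thinly documented and harvest timing might contribute, so matched samples are how you learn its size in your dishes.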